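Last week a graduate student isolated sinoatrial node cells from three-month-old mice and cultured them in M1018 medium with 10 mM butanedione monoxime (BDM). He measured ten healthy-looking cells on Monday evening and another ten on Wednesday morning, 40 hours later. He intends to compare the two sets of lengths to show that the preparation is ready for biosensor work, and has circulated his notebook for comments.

The customary approach is to add BDM and measure cells that look healthy, but that selection almost guarantees a reassuring answer. Across a whole dish, BDM cultures tend to shorten and round up by 40 hours like cultures without an uncoupler. A small minority still resemble fresh cells, which average roughly 90 µm, and those are the ones he would pick.

He should move to 20 µM (S)-nitro-blebbistatin, which retains length as well as the proportion of spindles. Plain blebbistatin near 6.5 µM also retains length, although some spindles are lost and its autofluorescence hampers FRET. His next attempt should run as follows.

1. Distribute each isolation across those two drugs, BDM and a control with nothing added.
2. Let the cells attach to laminin for four hours at 37°C with their drug and 10% serum. Continue in serum-free medium with the drug and any vector.
3. At 0 and 40 hours, choose stage positions at random before looking, and take wide images.
4. Count everything, rounded cells included, and compute 100 × elongated cells / all cells. This is the main measurement missing from his notebook. Keep the totals per field to expose cell loss.
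5. Measure along each cell's midline, declare whether rounded cells were measured, and present length beside spindle percentage on axes starting at zero.
6. Use about three isolations to gauge the decline and its spread, then plan enough preparations to detect a fall in BDM.
7. After washout, test cultured against fresh cells for firing rate, maximum diastolic potential, action potential amplitude and membrane HCN4 staining. Add isoproterenol dose responses if a transgenic cAMP reporter is available.

Support for this advice is narrow, and not every laboratory sees the same pattern, so he should confirm it and measure its size himself. BDM might still serve for patching a few good cells, but his claim concerns the entire preparation.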